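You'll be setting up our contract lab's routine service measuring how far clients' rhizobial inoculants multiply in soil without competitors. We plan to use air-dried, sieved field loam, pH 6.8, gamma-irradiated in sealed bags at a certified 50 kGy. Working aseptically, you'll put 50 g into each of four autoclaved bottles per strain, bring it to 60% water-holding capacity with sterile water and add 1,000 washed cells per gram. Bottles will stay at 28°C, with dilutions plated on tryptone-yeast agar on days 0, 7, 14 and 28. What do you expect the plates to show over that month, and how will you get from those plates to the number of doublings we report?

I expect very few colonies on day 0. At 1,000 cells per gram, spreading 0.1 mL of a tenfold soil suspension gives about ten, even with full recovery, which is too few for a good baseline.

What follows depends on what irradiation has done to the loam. Has it killed everything? The certificate establishes dose, but each bottle's soil held billions of organisms of varying resistance, and drying tends to increase radiation tolerance. Aseptic handling cannot remove a survivor. Just one per bottle, doubling twice daily after rewetting, would pass a million per gram within two weeks. It would be invisible on day 0, and tryptone-yeast agar would not exclude its descendants.

I expect counts to climb to perhaps 10⁷ to 10⁹ per gram on nutrients from the dead biomass and then level off, with a risk that some colonies are not rhizobia. I would run replicate uninoculated bottles from each batch, rewetted and incubated identically, and plate them at every date through day 28. I would also spread a full millilitre across several plates for the baseline.

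If those bottles stay blank, I would report net doublings as log₂ of the later count over the day 0 count, both per gram of dry soil, averaged across four bottles. Going from 10³ to 10⁸ gives 16.6. If they grow, the totals cannot be credited to the client's strain, and I would resterilize and repeat.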